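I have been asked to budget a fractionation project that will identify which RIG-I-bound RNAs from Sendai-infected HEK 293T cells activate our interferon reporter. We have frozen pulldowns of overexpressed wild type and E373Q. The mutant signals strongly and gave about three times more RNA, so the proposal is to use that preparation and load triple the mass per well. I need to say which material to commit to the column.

I should budget around wild type, because I expect the E373Q RNA to be essentially inactive. Tripling the load would compensate only if the mutant kept its viral ligands and merely added host RNA. But E373Q cannot hydrolyze ATP to leave host duplexes. It probably sits on abundant ribosomal RNA in place of viral RNA, so we could spend weeks assaying blank fractions. Its strong signaling does not reassure me, since it responds to host RNA that our wild-type reporter cells ignore.

Before committing material, I will define background with irrelevant-protein and RNA-binding-mutant pulldowns from infected cells. I will also include K270I, which is defective in ATP binding and should recover stimulatory RNA despite being unable to signal.

Next I will calculate Y, the mutant-to-wild-type ratio of RNA yield per recovered protein, and compare 28S:18S ratios in pulldowns and inputs. Selective 28S enrichment would point to trapping on ribosomes.

I will transfect 250 ng of each preparation per well of a 24-well plate, alongside wild-type dilutions. After subtracting background, I will divide the wild-type mass giving the same signal by the mutant mass transfected to get A. If A × Y is near one, dilution explains the difference and triple loading could work. A much smaller product means stimulatory RNA was lost. A background reading gives me only an upper bound.

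Competition is an inference, so I will quantify viral RNA in inputs and pulldowns, in case mutant-induced interferon simply suppressed infection. I will also mix the preparations to look for reporter inhibition. Any follow-up with purified proteins needs ATP, because without hydrolysis wild type binds ribosomes about equally well.

I cannot promise an exact fold difference, but my recommendation is to fractionate the wild-type RNA.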